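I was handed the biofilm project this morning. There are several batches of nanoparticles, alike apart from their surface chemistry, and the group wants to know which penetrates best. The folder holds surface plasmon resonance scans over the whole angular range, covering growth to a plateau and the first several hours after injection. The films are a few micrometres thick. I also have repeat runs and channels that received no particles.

What can the sensor actually see? It probes only the lowest 300–400 nm. Particles arriving there push the angle up, but loosening pulls it down and can dominate for something like eight hours. If I sort these short runs by angle, I could discard the best batch.

I need the reflectivity at the dip minimum, because scattering or absorption near the gold lifts it even while the angle falls. I will go back to the raw files, since normalising each scan could erase that change. For every locally fitted minimum, I will calculate ΔR = R(t) − R(injection) and subtract the particle-free result. Then I will order the batches by how quickly and how far ΔR climbs, counting only lasting rises larger than the differences between repeats.

I won't lean on the waveguide feature, which may be barely visible and then disappear. This approach rests on one species and one particle design, and restructuring could also lift R, so I want confocal stacks. I will also request a 24–48 hour run to see whether the angle eventually passes baseline.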